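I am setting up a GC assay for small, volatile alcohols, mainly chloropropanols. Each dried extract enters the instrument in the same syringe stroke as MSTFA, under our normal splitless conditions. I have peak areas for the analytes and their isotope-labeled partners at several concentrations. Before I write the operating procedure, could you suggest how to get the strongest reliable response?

Each of those peaks comes from alcohol that reacted during its brief stay with MSTFA and then reached the column. Normal inlets run at 200–250 °C, far above the reagent's boiling point of about 130 °C, which probably cuts that contact short.

Make 100 °C your starting point, with one minute splitless. Inject roughly four replicates there and at several cooler and warmer settings. Published experience is mixed and heavier alcohols may behave differently, so verify the optimum yourself.

Score each setting as its peak area over that of an equal amount fully derivatized beforehand (equal volumes of standard and MSTFA, sealed, 70 °C, 60 minutes). Favor the best yield and precision for the limiting compound. Isotope ratios conceal the differences.

Anticipate only a third to a half at best. Programming the inlet from 60 to 250 °C at 2 °C/s, with two minutes splitless, can bring half or considerably more. Finally, add the labels before extraction, calibrate by the same injection, and verify low matrix spikes and carryover blanks.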